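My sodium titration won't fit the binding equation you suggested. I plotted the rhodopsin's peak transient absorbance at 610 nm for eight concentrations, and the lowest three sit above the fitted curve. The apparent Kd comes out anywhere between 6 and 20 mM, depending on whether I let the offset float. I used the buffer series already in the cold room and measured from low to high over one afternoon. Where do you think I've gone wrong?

My best guess is that the equation is missing a real signal at low sodium, so check whether that cold room series was balanced with KCl. The sodium pump KR2 can move potassium weakly and give a small red-shifted O signal with it, and your lowest sodium points would contain the most potassium. That is unsettled and may not hold for your rhodopsin, so test it as below. Alkaline pH can also raise O at low sodium. Either way, forcing the curve through zero would leave the lowest points above it and pull the Kd down. Measure the baseline and titration without potassium, then fit A = A0 + ΔA × [Na]/(K + [Na]) with the zero-sodium replicates included.

The next suspect is stray sodium. Sodium from NaOH, buffer salts or the protein stock matters most at the bottom, and a twentyfold dilution from 100 mM NaCl adds 5 mM. Differences in pH or ionic strength could also distort the curve. Exchange the protein into buffer free of sodium and potassium, and make fresh, matched 200 mM NaCl and NMDG chloride buffers to mix for each point, setting the pH at your measuring temperature.

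Drift comes third. Going from low to high confounds concentration with time, so bleaching, warming or falling laser energy can change the curve's shape. Use a fresh aliquot for each point and shuffle the order.

For a quick diagnosis, measure a fresh zero, your lowest concentration in both old and fresh buffer, and a 200 mM sample at the start and end. A signal at zero supports a real offset, a larger signal in the old buffer implicates that series, and disagreement between the high readings shows drift. If the old series contains potassium, also compare fresh KCl and NMDG buffers at 1 mM sodium and equal pH and ionic strength. Extra signal in KCl points to potassium. Then run 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM in duplicate, which should constrain both ends.

If the residuals still curve, fit the time courses and plot the rate of the 610 nm rise against sodium. Peak height depends on both formation and decay of O, so it needn't follow a simple binding equation or track transport. Even with a good fit, I'd report the midpoint as an apparent half-saturation constant.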